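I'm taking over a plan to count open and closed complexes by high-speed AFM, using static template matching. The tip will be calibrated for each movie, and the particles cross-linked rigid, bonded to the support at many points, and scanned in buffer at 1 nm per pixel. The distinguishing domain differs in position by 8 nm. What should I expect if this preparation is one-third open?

Most people would ask about tip broadening, but the calibration lets me build that into the templates. My own question is whether treating each frame as a single pose forces an error into the assigned state. With a tethered particle it can, because movement between lines tears up the outline, and the fit picks a wrong conformation to explain it.

That requires movement during the scan. These particles are rigid and anchored at many points, so the first and last lines see the same pose. Static templates describe them properly, and the domain shift spans many pixels.

I expect about a third to be called open, within sampling error, and I'll run the matching as planned.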